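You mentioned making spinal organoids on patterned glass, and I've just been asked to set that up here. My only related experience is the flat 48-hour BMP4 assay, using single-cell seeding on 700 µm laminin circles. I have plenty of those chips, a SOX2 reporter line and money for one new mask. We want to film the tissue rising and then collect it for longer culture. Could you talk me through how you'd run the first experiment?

I'd run a pilot on your 700 µm chips before buying the mask. Expect rings rather than one central mound, but they will test your induction, filming and collection.

The main change from your BMP4 assay is to induce when circles are at least half covered but still show bare matrix, because full ones tend to dome instead of protruding. Single-cell seeding needs calibrating, so compare roughly 50, 70 and 90% coverage with a full control.

Coat as usual, seed fewer cells and remove ROCK inhibitor after a few hours. Induce in N2B27 with 10 µM SB431542 and 3 µM CHIR99021, without BMP4, feeding daily. Run sister chips at 2 and 4 µM CHIR, since the best dose varies by line.

Expect rising around days 2 to 3. From 24 hours, image about ten colonies every 20 minutes, ideally on an incubated confocal at low power, with 5 µm steps and 200 µm of headroom. Keep an unimaged control for light damage, and stain it on day 3, looking for a SOX2 center with T around it. Domes usually show this too, so judge shape from side views.

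Collect on day 3 or 4 by gently flushing with a wide-bore tip. Put one colony in each low-attachment U-bottom well to prevent fusion. Give six days in N2B27 with 20 ng/mL FGF2, then withdraw it and mature, optionally with 100 nM retinoic acid.

For a single central protrusion, order a mask combining 200, 250 and 350 µm circles, with 350 my best bet. If colonies peel early, seed fewer cells and increase the laminin.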